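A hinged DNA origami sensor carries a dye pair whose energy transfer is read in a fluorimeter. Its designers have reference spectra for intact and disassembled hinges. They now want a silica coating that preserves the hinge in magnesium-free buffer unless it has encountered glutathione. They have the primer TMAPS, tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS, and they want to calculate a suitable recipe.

Most people would first blend the precursors and count silicon atoms. BTDS has two and TEOS has one, so at concentrations B and T, the BTDS share is 2B/(2B + T).

The signal, however, depends on what reaches the hinge. In a simple model, the precursors deposit at rates pB and qT. The BTDS share of the earliest layer is then 2pB/(2pB + qT). If bulkiness makes p much smaller than q, that share can be low even when B exceeds T severalfold. An uncleavable network forms first, and the hinge stays protected after reduction.

Setting T to zero makes the share equal one whatever the rate constants are, so omit TEOS. Deposition over time t is now roughly pBt. Because p is small, B and t must rise. This leads to the following procedure.

1. Multiply hinge concentration by volume and by nucleobases per hinge to obtain N, the moles of nucleobases.
2. With hinges at 50 nM, add 6N of TMAPS, then 125N of undiluted BTDS, and rotate for four days. These are practical starting values, compared with 15N and six hours for TEOS.
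3. Split the product, incubate for three hours with or without fresh 10 mM glutathione, and wash.
4. Expose both portions, plus bare and TEOS-coated hinges, to magnesium-free Tris-acetate-EDTA for at least three hours. This reveals lost protection even where silica remains.
5. Record spectra, and verify by gel or electron microscopy that only bare and reduced BTDS hinges disassemble. Increase dose and time if the unreduced ones fail too.

The rate difference is assumed rather than measured, and the limited experience with blends varies between laboratories. Apply steps 3 to 5 to any blend before crediting it with an intermediate response.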